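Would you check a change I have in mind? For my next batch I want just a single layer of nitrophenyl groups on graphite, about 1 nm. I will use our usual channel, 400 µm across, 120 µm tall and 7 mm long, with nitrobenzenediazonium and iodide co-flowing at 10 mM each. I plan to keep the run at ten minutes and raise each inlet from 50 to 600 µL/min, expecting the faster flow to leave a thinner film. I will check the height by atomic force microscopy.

Your expectation is right. Flow misleads people when they slow a short run to gain thickness, since very slow flow leaves only a monolayer too. You want a monolayer, and you are moving from the intermediate flow, which gives about 2 nm mid-channel, to a very fast one, which gives about 1 nm in ten minutes. Load 6 mL of each solution plus priming volume, and confirm the height across a scratch to bare graphite on the centreline, halfway along. Run the batch at 600 µL/min per inlet as planned.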